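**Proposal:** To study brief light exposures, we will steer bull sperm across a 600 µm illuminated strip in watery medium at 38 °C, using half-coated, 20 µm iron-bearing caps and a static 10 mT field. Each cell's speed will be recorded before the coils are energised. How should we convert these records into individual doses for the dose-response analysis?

**Review:** Dose depends on a speed measured before the swimmer comes under restraint. Living motors respond to how they are anchored, so that speed may not carry over. Once the field grips these caps, crossings will probably be shorter than calculated. Doses would be overstated, making the cells seem more tolerant of light than they are.

At 10 mT, capped bull sperm can travel around 1.7 times as fast, probably because a steadier head changes the shape of the beat. Its frequency stays the same, so checking that would give no warning. Nor is the factor established well enough to correct individual cells. Move the recording into the guided crossing, time each cell's entry and exit, and multiply that interval by irradiance to obtain its dose.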